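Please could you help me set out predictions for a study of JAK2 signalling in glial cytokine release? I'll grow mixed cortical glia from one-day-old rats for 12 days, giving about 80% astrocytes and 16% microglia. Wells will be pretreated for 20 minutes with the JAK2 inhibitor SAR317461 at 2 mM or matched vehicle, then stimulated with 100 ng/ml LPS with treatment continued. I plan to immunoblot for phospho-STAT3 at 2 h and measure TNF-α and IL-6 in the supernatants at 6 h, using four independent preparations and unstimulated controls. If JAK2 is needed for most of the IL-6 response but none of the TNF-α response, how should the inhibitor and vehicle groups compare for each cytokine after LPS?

With selective JAK2 inhibition in healthy cells, your hypothesis predicts much less IL-6, unchanged TNF-α and reduced phospho-STAT3. That depends on the glia tolerating about six hours of treatment, and the concentration makes this very unlikely.

SAR317461 inhibits JAK2 at nanomolar concentrations in enzyme assays, and inhibitors of this kind are normally used on cells at around 0.1 to a few micromolar. At 2 mM you would be roughly a thousand times higher, at about 1 mg/ml. Much of the compound will probably precipitate, and what stays dissolved should inhibit many other kinases and is likely to injure or kill the cells within hours. The solvent may add to this, since even a 100 mM stock would give 2% DMSO. Matched vehicle controls for the solvent, but not for the compound's toxicity.

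Both cytokines have to be newly made after LPS, so damaged cells will release less of each, with little stored cytokine available to leak out. Losing the microglia, which supply most of the TNF-α, would abolish much of that response even if the astrocyte layer looked intact. A fall in phospho-STAT3 would not establish specificity, because dying cells lose that signal too.

Check whether 2 mM is a unit error for 2 µM. I would titrate from about 0.03 to 3 µM with DMSO fixed at 0.1% or less, measure ATP or live cell counts at 6 h, including microglial counts, and blot for total STAT3. Choose the lowest dose that suppresses phospho-STAT3 while preserving viability.

As written, expect both IL-6 and TNF-α to be far lower with inhibitor than with vehicle, possibly near unstimulated levels, which would tell you nothing about their dependence on JAK2. Only at a selective, non-toxic dose should you see IL-6 largely suppressed while TNF-α stays similar to vehicle.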